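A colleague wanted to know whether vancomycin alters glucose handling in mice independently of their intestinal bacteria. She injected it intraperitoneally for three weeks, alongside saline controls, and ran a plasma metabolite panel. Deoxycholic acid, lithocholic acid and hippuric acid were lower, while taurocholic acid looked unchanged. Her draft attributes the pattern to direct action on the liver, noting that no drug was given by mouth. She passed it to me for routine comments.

The liver conclusion needs evidence that the bacteria were spared, and the injection route does not supply it. In rats, repeated intraperitoneal vancomycin can depress secondary bile acids and hippuric acid in the manner of oral treatment, despite leaving mostly in urine. Deoxycholic and lithocholic acids are bacterial products, so a microbial explanation is plausible here.

Steady taurocholic acid offers little reassurance. An increase in taurine-conjugated primary bile acids is a fairly selective sign of gut exposure, but injected vancomycin can lower secondary bile acids without producing it. Hippuric acid cannot decide the matter either, since it drops by various routes and requires glycine conjugation by the host.

The rat evidence is limited, passage through bile remains a hypothesis, and mice need their own verification. I recommended adding an oral arm with its own vehicle, sampling repeatedly after a fixed fast, and measuring fecal drug, community composition and kidney injury markers. If the injected profile clusters with the oral one and secondary bile acids stay down, she cannot present it as independent of bacteria.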